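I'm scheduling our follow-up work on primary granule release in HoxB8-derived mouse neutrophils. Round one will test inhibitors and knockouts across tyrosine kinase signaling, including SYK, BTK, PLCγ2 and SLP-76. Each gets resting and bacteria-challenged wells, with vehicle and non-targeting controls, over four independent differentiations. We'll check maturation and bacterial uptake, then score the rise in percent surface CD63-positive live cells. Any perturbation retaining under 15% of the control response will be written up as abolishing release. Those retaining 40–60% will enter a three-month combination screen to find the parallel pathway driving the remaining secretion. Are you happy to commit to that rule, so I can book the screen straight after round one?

A three-month screen would rest on reading half the CD63 response as half the secretion, so I want to follow how that number arises. Differentiation can leave knockout cells immature, and kinase inhibitors can block phagocytosis as well as signaling to granules, but your maturation and uptake checks address both. Vehicle and non-targeting controls cover solvent and editing procedures, while live gating excludes cells whose damaged membranes admit antibody to internal CD63.

The bacteria do more than stimulate, though. They create phagosomes, into which primary granules fuse, and they drive extensive membrane traffic. CD63 also resides on late endosomal and lysosomal membranes, so it can reach the surface without a proportional release of granule contents. Conversely, cargo can escape from an unsealed phagosome whose CD63 is then carried inside.

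The antibody reports that membrane marker, and the gate turns it into a yes or no. A cell that exposes a little CD63 can count the same as one that empties most of its granules. A perturbation could therefore nearly eliminate cargo release while retaining 50% of your response, leaving the screen chasing secretion that scarcely exists. Equally, modest release across many cells could stay below the gate and be called abolished. Four differentiations would reproduce either distortion, and fluorescence intensity would fix only the thresholding.

I cannot say that this will happen, but both branches of your rule depend on its not happening. The supernatants from the same wells offer a cheap test. I would measure released myeloperoxidase by immunoassay in round one, as a fraction of total content in matched lysates, subtracting resting release and reading it alongside your viability data.

So I would hold the booking until those results are in. Where cargo release falls to near resting levels, report it as abolished or nearly so, whatever CD63 shows, and drop that candidate from the screen. Where substantial release persists despite confirmed loss or full inhibition of the target, a parallel pathway becomes plausible, and I would book the screen for those perturbations.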